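The bridge between a mouse's cerebral hemispheres can look empty under an inherited fluorescent reporter, even while another tract glows. A stronger viral label shows axons crossing it. The reporter probably misses thin fibres, and extra mice cannot help, since all share the limitation. My note from this reading is that repetition doesn't rescue an underpowered treatment.

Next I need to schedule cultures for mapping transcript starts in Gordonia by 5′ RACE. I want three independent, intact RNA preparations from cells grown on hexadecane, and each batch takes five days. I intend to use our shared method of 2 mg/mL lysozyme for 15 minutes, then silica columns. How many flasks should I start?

Counting spares assumes occasional, independent failures. But this dose was inherited from easier bacteria, and anything below a target's threshold fails across the board. My digestion would be the dim reporter, and my flasks the extra mice. I could lose weeks and decide that lysozyme cannot touch Gordonia.

It can, reliably, at a high dose. I'll put 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme, without detergent, for an hour at 37 °C, then use the columns. Steel beads or a TRIzol finish would mostly cost me intact RNA. A pilot will estimate my success rate. At 90%, four flasks give about a 95% chance of three good preparations, and if it is nearer 80%, I'll start five.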